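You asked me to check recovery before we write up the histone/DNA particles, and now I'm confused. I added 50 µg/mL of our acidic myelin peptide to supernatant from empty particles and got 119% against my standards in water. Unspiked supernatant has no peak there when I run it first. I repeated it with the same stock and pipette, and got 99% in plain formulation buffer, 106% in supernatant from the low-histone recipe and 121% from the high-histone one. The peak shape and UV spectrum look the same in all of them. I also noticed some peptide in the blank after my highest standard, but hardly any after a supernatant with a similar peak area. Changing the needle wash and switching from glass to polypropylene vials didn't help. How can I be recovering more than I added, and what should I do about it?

Your water standards are probably reading low. Acidic peptides can stay in the HPLC, then bleed into blanks, even with a stronger gradient. Leftover histone probably prevents that loss, perhaps by ion pairing, explaining both the recipe trend and the reduced carryover.

1. To test this, inject your top standard with and then without histone, following each with a histone-only blank. Histone should raise the area and leave negligible carryover.
2. If so, add equal histone to every standard and supernatant after removing the particles. Try 75 µg/mL, increasing it if carryover persists or area still rises with more histone. Confirm that mixtures stay clear and the peaks separate.
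3. Check independent low, middle and high spikes in each recipe's supernatant, aiming for 90 to 110%.
4. If that fails, calibrate in each recipe's empty-particle supernatant, use standard addition, or try a metal-free column and PEEK tubing.

Flush out retained peptide and rerun your samples before we write up, since free peptide may be overestimated by about 20%, making encapsulation look too low.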